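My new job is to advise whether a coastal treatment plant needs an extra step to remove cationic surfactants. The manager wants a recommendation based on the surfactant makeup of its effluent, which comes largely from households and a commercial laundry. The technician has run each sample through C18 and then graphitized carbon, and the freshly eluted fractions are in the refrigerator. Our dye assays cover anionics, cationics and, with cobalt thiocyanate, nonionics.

Laundry-heavy effluent probably carries excess anionics, which can make cationics invisible to their dye. If I merged the fractions, I could wrongly advise against treatment. Cationics can also exaggerate nonionics, further distorting the makeup.

Fortunately, anionics should be mostly in the C18 fraction and cationics mostly in the carbon one. I will dry and redissolve them individually, then assay each for all three classes. For each class, I will sum concentration times extract volume across both fractions and divide by sample volume. Even then, a nondetect needs good cationic spike recovery before it informs my advice.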